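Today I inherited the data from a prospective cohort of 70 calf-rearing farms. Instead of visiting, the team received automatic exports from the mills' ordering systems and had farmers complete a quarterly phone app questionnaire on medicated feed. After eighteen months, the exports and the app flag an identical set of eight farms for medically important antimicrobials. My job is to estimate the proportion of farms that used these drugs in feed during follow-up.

A quick answer of eight in 70 would classify as a non-user any farm that bought premix from its veterinarian and never entered it in the app. Automating the export does nothing to capture sales outside the mill. The app still depends on someone remembering a few days of outbreak treatment and calling it medicated feed. I could lose around half the users without seeing one discrepancy, although support for that figure is too slight to make it a multiplier.

My first request therefore goes to every veterinary practice these farms use. I want sales ledgers and prescriptions, including paper ones and any still valid at enrolment. I will look for a mill order or clinic sale behind each prescription before marking it unfilled, then check for orders without prescriptions. I will also ask farmers directly what the vet supplied for mixing into feed or milk.

The numerator will include any farm with a purchase or reported use, with a note that purchase does not establish feeding. Without those ledgers, I can publish eight in 70 only as a lower bound.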